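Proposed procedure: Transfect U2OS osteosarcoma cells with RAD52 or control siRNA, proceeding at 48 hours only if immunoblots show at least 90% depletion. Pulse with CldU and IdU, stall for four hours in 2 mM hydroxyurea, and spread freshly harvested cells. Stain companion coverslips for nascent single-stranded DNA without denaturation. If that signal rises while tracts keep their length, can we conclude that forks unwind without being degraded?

Comments: Poor knockdown, the first suspect in any negative result, is covered by the immunoblot threshold. However, "without being degraded" relies on a readout that one intact layer can satisfy after the other has been stripped away. Such readouts confuse thinning with no change.

Resection of one nascent strand at a reversed fork would leave its labelled partner both exposed and full length, giving exactly your supposed result. This seems to occur in RAD52-inhibited fibroblasts, so you might be calling degradation unwinding. Removing that partner with S1 nuclease would test the suspicion in U2OS.

1. Stall both transfections with and without 50 µM mirin, which inhibits MRE11.
2. Permeabilise for 5–10 minutes and wash.
3. Incubate with 20 U/mL S1 or buffer for 30 minutes at 37°C, then wash and spread.
4. Favour degradation if S1 uncovers shortening relative to digested control cells, and mirin suppresses both that shortening and the nascent signal.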